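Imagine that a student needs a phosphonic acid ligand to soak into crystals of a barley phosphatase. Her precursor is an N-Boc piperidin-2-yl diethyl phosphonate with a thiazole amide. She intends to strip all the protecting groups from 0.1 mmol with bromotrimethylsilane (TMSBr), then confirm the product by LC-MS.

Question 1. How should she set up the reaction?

She should add 3-mercaptopropyl silica (3.5 equivalents) and triethylamine (6.0 equivalents) first, in dry acetonitrile. TMSBr (5.0 equivalents) follows dropwise at 0 °C, and the slurry stirs at room temperature for 12–48 hours.

Question 2. Why is TMSBr alone a poor choice?

She should expect it to give unwanted N-alkylation. Ethyl bromide from the esters is the likely, though unproven, culprit.

Question 3. Could longer stirring remove that by-product?

No. Extra time cleaves leftover esters but leaves an N-ethyl group in place, so she should include both additives from the start.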